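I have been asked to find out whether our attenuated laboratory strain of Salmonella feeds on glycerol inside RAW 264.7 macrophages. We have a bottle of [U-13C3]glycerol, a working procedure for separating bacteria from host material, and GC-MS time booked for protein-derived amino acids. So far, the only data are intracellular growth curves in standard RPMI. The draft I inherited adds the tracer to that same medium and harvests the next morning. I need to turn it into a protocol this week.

The tracer has to pass through the macrophage first, so the medium is my main concern. Standard RPMI contains 11 mM glucose. In Listeria-infected J774A.1 cells, even 2.5 mM can abolish glycerol labelling in both host and bacteria while the cultures look healthy. The draft could therefore give me a false negative. Prolonged glucose withdrawal harms those macrophages, so I should protect mine by shortening the incubation.

The evidence is narrow, and blocked uptake is only a possible explanation. Since my organism and cell line differ, I will pilot these steps with and without glucose.

1. I will grow the macrophages in their usual medium so that they start healthy.
2. At infection, I will wash them and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Every later medium change will also be glucose-free. Dialysed serum seems a sensible precaution, although it is untested.
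3. I will harvest at about six hours, comparing host viability and bacterial counts with a glucose-fed infection.
4. I will hydrolyse bacterial and host protein separately and analyse both by GC-MS.
5. After correcting for natural abundance, I will calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules with i of their n carbons labelled.

If neither fraction is labelled, I will suspect delivery and call the run uninformative. Bacterial enrichment well above the host's would suggest direct use, which I could confirm with an existing mutant unable to catabolise glycerol. Triply labelled aspartate is a good marker in Listeria, which makes its own, but I must check whether that reasoning holds for my strain.

My report will also say that withdrawal may increase reliance on glycerol, so these values cannot give its contribution in glucose-fed cells.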